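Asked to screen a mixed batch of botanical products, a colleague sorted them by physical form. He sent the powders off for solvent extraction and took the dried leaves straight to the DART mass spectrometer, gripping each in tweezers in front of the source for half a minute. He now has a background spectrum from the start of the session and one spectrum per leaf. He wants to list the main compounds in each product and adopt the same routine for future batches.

The weak point is the assumption that only powders travel. An exposed dry leaf can scorch and lose particles to the inlet, where they may keep producing ions. His opening background cannot show whether this happened, so some peaks could belong to earlier products.

He should examine the interface, clean it if needed, and rerun both kinds of material in paper. A 7 cm cellulose filter disc, folded in half twice, gives a cone whose walls stop particles but let desorbed compounds out. Its tip takes 10 mg of leaf or 20 mg of powder. The cone is held closed by pressure alone, with the loaded tip centred in the gas stream and the holder outside it.

With helium at 3 L/min in positive mode, he can begin with 30-second exposures, using 350 °C and a 50 V grid for leaves, and 200 °C and 350 V for powders. Faint ions may suffer. Evidence for the cleaner inlet is mostly visual, so he should verify it with empty cones at each setting and after strong samples.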